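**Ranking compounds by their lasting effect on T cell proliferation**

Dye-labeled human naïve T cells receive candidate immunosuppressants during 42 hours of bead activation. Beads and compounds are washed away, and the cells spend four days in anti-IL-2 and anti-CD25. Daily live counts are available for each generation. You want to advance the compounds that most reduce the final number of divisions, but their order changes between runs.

**Likely cause:** Cells held in blockers alone die from cytokine deprivation. The late samples that determine the ranking then contain too few survivors to give a stable mean.

**Confirm:** Convert the live count in generation i to C_i = N_i/2^i. Look for a steep fall in ΣC_i from the washout baseline, including in vehicle wells.

**Remedy:** Repeat with 31.6 U/mL recombinant human IL-2 in the post-wash medium, together with 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab. Although the antibodies cannot neutralize this much IL-2, the combination maintains cells without appreciably prolonging division. Count daily, calculate Σ(i × C_i)/ΣC_i, and rank compounds by how far they lower its peak relative to vehicle.

**Verify:** Support for these doses is limited to one laboratory, and inhibitors may weaken activation, so check both treated and vehicle cells. Against blocker-only controls, expect better late survival, similar Myc loss, and equal mean division wherever counts allow comparison. Titrate IL-2 down if it adds divisions. Retain plain-medium wells, since the mixture can mask compounds that act through IL-2 production.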